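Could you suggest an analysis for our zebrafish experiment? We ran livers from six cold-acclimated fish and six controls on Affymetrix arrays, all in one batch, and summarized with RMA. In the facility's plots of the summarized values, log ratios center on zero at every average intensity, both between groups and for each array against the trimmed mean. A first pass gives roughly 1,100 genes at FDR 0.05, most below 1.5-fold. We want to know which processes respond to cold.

Most analysts would start with a moderated t-test on the RMA matrix, and that is the right choice here.

A long list of small changes can be misleading when summarized values retain intensity-dependent skew, which seems more likely when regulation runs mainly in one direction. Unchanged genes then ride a tilted or curved baseline into significance, and lowess correction on rank-invariant genes is warranted. Your ratios, however, center on zero throughout the intensity range, after summarization, for both groups and individual arrays. There is no curve to subtract, so proceed as usual.

1. Remove the control probe sets and keep the log2 values as they are.
2. Fit cold versus control in limma, with empirical Bayes moderation.
3. Apply the Benjamini-Hochberg adjustment at 0.05, and report fold changes with confidence intervals, including the modest ones.
4. Test induced and repressed genes for functional enrichment, using all tested genes as the background.
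5. Confirm the genes central to your interpretation by qPCR in independent fish.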